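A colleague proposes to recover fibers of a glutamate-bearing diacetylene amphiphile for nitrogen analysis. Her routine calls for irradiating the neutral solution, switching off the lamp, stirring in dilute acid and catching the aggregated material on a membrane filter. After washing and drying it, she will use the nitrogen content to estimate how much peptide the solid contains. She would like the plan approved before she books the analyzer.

Rejecting this plan for its acid step would confuse harvesting with curing. Low pH matters during irradiation, when at least one peptide in this family polymerizes noticeably less at pH 5 than at pH 7. Anyone acidifying beforehand should reconsider and start from neutrality.

Here the acid arrives after the lamp is off, so the polymer has already formed at neutral pH. Aggregating it simply makes filtration easier. She should acidify, filter, wash and dry as proposed, and she can book the analyzer now.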